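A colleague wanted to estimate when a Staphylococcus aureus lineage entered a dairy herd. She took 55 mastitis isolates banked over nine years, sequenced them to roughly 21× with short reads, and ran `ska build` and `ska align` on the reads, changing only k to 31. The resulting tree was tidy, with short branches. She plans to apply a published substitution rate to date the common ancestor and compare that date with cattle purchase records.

An alignment like this is built from k-mers that have survived several rounds of loss. Reads of length L provide k-mer coverage of at most depth × (L−k+1)/L, which is about 17 here for 150 bp reads. Quality filtering lowers that further. SKA2 then drops anything counted fewer than five times, and a site must survive in most isolates to enter the alignment. More than half the real SNPs may be gone. With an external substitution rate, the ancestor would look much too recent, implicating the wrong purchase.

Before dating, she should run `ska cov` at k=31, including the thinnest libraries, and inspect where error counts give way to genomic counts. That trough will probably lie near 3. She should rebuild from reads with `--min-count` set accordingly, check that `ska nk` totals approach the genome size, and compare branch lengths and missing sites across thresholds.

Recovery should rise to around 90%, although that expectation comes from simulation and is worth checking by read mapping. Scaling up the old branches is no substitute, because her actual loss is unknown.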